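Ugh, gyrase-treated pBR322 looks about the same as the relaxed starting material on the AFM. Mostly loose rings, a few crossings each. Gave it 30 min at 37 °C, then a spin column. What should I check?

Either the reaction failed, often from stale ATP, or the mica is hiding the supercoils, especially if you deposited with magnesium. Run starting material, product before and after the column, and native supercoiled pBR322 on 1% agarose without ethidium, staining afterwards.

If the product stays relaxed, repeat for an hour with fresh 1 mM ATP, the supplier's buffer and an enzyme titration. Use commercial relaxed substrate as a control, and replace the gyrase if that fails too.

Nicked DNA can't hold supercoils either. On a gel containing 0.5 µg/mL ethidium, closed circles outrun nicked ones. Replace the substrate if it started nicked, or the reagents if nicks appeared during incubation.

If the product runs supercoiled, it's loosening during deposition. On magnesium-treated mica in low salt, plasmids can lose most of their crossings while staying underwound. Try nickel instead of magnesium, APS mica or polyornithine to trap more crossings, and image native supercoiled and relaxed pBR322 alongside to check that you can tell them apart.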